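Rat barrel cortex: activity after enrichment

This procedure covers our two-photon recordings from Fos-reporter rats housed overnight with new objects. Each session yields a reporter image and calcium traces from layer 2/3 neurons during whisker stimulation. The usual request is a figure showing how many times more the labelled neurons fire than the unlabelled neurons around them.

Measure the signal per spike in both groups before quoting a firing ratio. In mouse CA1 slices, Fos-induced cells give smaller transients for the same spikes, so shared inference settings probably undercount them. That evidence is narrow, and we cannot assume its direction or size in rat cortex.

1. Patch and image labelled and unlabelled neighbours in current clamp, using our own indicator and expression method, because no transferable factor exists.
2. Evoke counted spikes and bursts, recording peak, area and decay. Similar decays and electrical properties can conceal unequal signal sizes.
3. Compute g as labelled area per spike over unlabelled area per spike. If g is below one, equal signals suggest extra or differently patterned firing in labelled cells.
4. Divide the labelled-to-unlabelled ratio of integrated ΔF/F per second by g to remove the unequal scaling. This requires roughly linear responses, so give a range if g varies with spike count.
5. Propagate uncertainty across rats, since cells within an animal are not independent.
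6. Test each group's spike recovery on calibration traces at in vivo noise levels, because thresholds penalise small events.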